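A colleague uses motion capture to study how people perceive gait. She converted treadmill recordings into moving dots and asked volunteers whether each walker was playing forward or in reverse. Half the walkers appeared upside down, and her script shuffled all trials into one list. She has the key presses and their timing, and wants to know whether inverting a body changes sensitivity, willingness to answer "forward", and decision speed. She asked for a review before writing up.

The sensitivity comparison can be reported, but the other two need a control. An upside-down walker looks wrong, and so does reversed movement. When orientation varies unpredictably, volunteers may let "upright" stand in for "forward". Repeated changes may also slow them, especially on inverted trials. The shuffle could therefore produce bias and speed differences by itself.

She should rerun the task with upright and inverted walkers in separate blocks, divided by a break, with half the volunteers starting on each. Both blocks should use the same clips, played equally often in each direction in random order, with answers taken after playback.

For each person and orientation, H and F are the rates of "forward" answers to forward and reversed clips. With z as the inverse cumulative normal, sensitivity is d′ = z(H) − z(F) and criterion is c = −[z(H) + z(F)]/2. She should compare these and log response times, checking for block-order effects.

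This advice rests on limited evidence from faces. Randomly assigning volunteers to shuffled or blocked sessions would test it for walkers.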